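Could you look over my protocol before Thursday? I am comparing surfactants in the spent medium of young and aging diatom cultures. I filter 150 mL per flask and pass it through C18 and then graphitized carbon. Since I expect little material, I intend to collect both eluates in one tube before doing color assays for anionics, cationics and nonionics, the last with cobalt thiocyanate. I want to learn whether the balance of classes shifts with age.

Combining eluates is a common way to gain signal, but it discards a separation your assays need. C18 favors anionics, carbon favors cationics, and both retain nonionics. Once mixed, anionics can hide most or all of the cationics, while cationics raise cobalt thiocyanate readings. A rise in anionics with age could then look like a fall in cationics.

Use two tubes per flask instead. Elute each cartridge with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured 4 mL of ultrapure water. Perform all three assays on each tube, because some of each class may reach either one. Subtract the matching cartridge blank and convert to concentrations. Only then total each class as (C₁V₁ + C₂V₂)/150 mL, where V₁ and V₂ are the redissolved volumes.

This behavior is known from only a few model surfactants, and diatom products may differ. Carry a mixed standard in fresh medium through everything, and spike replicate extracts with cationic standard to reveal leftover masking. Report those recoveries, and regard your cationic totals as probably low.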